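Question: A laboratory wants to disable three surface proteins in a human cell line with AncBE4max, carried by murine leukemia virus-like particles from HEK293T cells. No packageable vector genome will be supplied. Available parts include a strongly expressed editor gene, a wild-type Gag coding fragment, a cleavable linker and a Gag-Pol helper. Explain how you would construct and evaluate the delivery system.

Model answer: Vector integration, the familiar concern with retroviral delivery, can be set aside because there is no vector genome to deliver. The important feature is that the cargo must be synthesized in one piece with its packaging domain. Production of such a chimera can be held back by any part of its message, so good expression of the free cargo guarantees little.

Assembled from the available parts, this fusion would probably be underproduced because of the wild-type Gag sequence. The helper would still make plenty of particles, and weak knockout could be mistakenly ascribed to deamination or repair.

I would therefore have the fusion's Gag synthesized with human codons, encoding the same protein, and expect about twice the packaged AncBE4max. The editor, linker and helper would stay unchanged. I would produce a native-Gag control alongside it and measure editor and p30 capsid by ELISA, since their ratio separates loading from yield. Dose curves would precede a matched-dose comparison, paired by target. A joint increase in cargo and editing would identify supply as a limit. Without an increase in cargo, I would check fusion expression and adjust the fusion-to-helper ratio.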